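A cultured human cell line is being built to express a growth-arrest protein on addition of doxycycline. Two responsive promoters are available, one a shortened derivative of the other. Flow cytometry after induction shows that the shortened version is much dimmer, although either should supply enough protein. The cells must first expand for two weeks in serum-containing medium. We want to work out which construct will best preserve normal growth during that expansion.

Let a promoter make reporter at rate s in a given medium. Reporter disappears through degradation at rate d and growth dilution at rate g. Steady-state fluorescence is therefore

F = A + ks/(d + g),

where A is autofluorescence and k is brightness per molecule.

Induced fluorescence reports s(on), but expansion depends on s(off). Inferring one from the other assumes that shortening scales both equally. A deletion can instead weaken activation while raising basal activity. Yeast GALL illustrates this, being far weaker than GAL1 yet leakier in raffinose. That ranking cannot predict yours, so measure s(off) directly.

The equation dictates how. Use a stable reporter, since a large d buries weak expression beneath A. Integrate one verified copy at the same locus, since extra copies raise s. Use the actual expansion medium and serum lot, since s depends on conditions. Obtain A from reporter-free cells in each medium.

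At comparable growth rates, calculate

leak = (F_off − A_off)/(F_reference,on − A_on),

using one fully induced reference for both candidates. Choose the lowest-leak promoter that induces adequately, and confirm normal uninduced growth in the final line.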